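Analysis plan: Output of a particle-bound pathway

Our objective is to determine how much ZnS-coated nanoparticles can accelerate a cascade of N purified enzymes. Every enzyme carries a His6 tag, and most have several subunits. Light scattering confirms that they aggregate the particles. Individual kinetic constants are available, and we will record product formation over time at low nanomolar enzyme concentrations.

Most people would first pool the enzymes and then add particles. That risks understating the acceleration, because fast, tight binding probably makes neighbors depend on arrival order. Pathway order is expected to give the highest flux, pooling less, and reverse order the least.

Our main preparation will therefore start with buffer and particles, which will receive each enzyme in reaction order, with gentle mixing and 10 minutes after each. A second will alternate 1/N of the particles with each successive enzyme, all additions being 10 minutes apart. This can add flux on quantum dots but remains unproven on nanoplatelets.

Because the evidence across laboratories is mixed, we will check both against pooled, reverse-order and particle-free preparations. All will be assembled in triplicate with identical enzyme concentrations and final incubations, then assayed unshaken after receiving substrate and cofactors.

The primary outcome will be the early linear slope relative to free enzymes. Extrapolating that line to the time axis will give the lag, which channeling should shorten. The fastest preparation will proceed to particle titration.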